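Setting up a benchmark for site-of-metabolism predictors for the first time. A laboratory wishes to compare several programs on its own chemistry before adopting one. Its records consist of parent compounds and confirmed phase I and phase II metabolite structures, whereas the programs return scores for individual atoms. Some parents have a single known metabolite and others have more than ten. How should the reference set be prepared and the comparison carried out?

Convert the metabolite structures into labelled atoms on each parent, then compare how well the programs rank those atoms within each molecule. Fix the labelling rules before looking at any predictions.

Strip salts, standardise charges and tautomers, and give each parent permanent atom identifiers. Align each metabolite to its immediate precursor by maximum common substructure in RDKit, reviewing cleavages and rearrangements manually. LocalMapper is a reasonable alternative, but RXNMapper can introduce false sites, probably by mapping existing atoms onto added groups when co-reactants are missing. Label the carbon for hydroxylation, the carbon losing the heteroatom for oxidative dealkylation, and the accepting atom for heteroatom oxidation or conjugation. Programs differ in these conventions, so translate their outputs accordingly. Merge symmetry-equivalent atoms, and count each site once however many metabolites arise from it.

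Restrict the main comparison to direct transformations of the parent. A glucuronide on a newly introduced hydroxyl supports the hydroxylation site, but its conjugation belongs to the intermediate. Score phase I and phase II separately, matching species and enzyme coverage, so that a P450 model is not penalised for missing hydrolysis. Set aside compounds found in the training sets, where these are available.

Use top-2 success, the fraction of parents with a true site among the two highest ranked, as the headline measure. Because this is easier for parents with many sites, also report a random-ranking baseline and precision at k, where k is that parent's number of known sites. Add per-molecule ROC AUC, and average across parents so that heavily studied compounds do not dominate. Handle ties identically and report failed predictions. Unobserved sites are only presumed negatives, so examine sparsely studied parents separately.

Estimate confidence intervals for differences between programs by paired bootstrap over parents, using about 2,000 resamples, or over series if there are many close analogues. With only a few dozen parents, small differences will be inconclusive, and cost and usability should decide. Before the full run, view ten molecules with labels and scores overlaid, since programs can silently renumber atoms.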